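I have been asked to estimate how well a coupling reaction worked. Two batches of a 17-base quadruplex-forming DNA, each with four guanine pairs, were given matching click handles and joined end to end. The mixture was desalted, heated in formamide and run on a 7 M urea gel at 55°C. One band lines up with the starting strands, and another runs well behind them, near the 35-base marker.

Can I take the upper band as two joined strands? Slow migration would be ambiguous on a cold native gel in potassium, where a single strand folded into two tetrads can trail its unfolded form purely through the arrangement of its loops. That requires the fold to survive in the gel. This sample was desalted, denatured and run hot in urea, which a two-tetrad fold will not withstand. Mobility therefore reflects chain length, and a band at about twice the starting length is the expected product.

I will do ordinary densitometry. I need an unsaturated image, a box around each band and a local background subtraction. The fraction of DNA coupled is the upper band's intensity divided by the sum of both intensities. Staining roughly follows DNA mass, so I should not halve the product signal when calculating that fraction. I will report the yield as approximate, since stain uptake varies somewhat between short oligonucleotides, and then the upper band can be cut out for purification.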